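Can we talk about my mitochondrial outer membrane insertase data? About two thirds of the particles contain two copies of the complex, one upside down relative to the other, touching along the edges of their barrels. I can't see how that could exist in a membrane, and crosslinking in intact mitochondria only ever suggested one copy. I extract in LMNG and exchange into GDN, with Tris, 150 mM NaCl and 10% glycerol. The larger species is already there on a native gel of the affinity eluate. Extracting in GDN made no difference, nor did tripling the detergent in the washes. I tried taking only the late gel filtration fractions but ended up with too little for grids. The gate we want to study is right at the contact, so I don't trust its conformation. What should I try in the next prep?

I would add 200 mM arginine from solubilization through affinity elution, rechecking the pH, and omit it for gel filtration. Antiparallel copies almost certainly pair after solubilization, and your gel shows that this happens before gel filtration. Arginine favors single copies, probably by weakening nonspecific contacts, but may not separate existing pairs. Expect enrichment rather than complete conversion. Compare preps with and without it by blue-native PAGE, including the final concentrate, and check the subunits by SDS-PAGE.

If too many pairs remain, run a native blot of fresh extract, extract held for the length of a prep, and eluate to choose among these fixes:

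- If pairs appear only in the eluate, crowding on the resin is the likely cause. Use three to five times more resin, bind in batch for 30 to 60 minutes, and elute in a larger volume.
- If they accumulate in the held extract, lipid loss may be exposing the barrel edges. Work faster and include 0.05 to 0.1 mg/mL of a PC/PE mixture throughout, or try digitonin.
- If they are there immediately, solubilize at about a quarter of the membrane concentration, keeping the detergent percentage the same.

Should pairing persist, reconstitute early into nanodiscs with excess scaffold and lipid, or extract directly with SMA or DIBMA. Graphene oxide or thin carbon grids will let you use roughly 0.05 to 0.2 mg/mL and avoid concentrating again.

Meanwhile, refine the single copies among your remaining third of particles separately. Even a modest map could show whether the contact distorts the gate.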